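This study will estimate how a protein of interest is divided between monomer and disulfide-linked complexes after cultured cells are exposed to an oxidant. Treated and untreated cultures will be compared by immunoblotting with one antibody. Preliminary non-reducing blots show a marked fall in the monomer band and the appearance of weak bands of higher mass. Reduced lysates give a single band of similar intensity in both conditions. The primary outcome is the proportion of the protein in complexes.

**Rationale.** The outcome will be measured on diagonal gels, in which reduction follows separation. Monomer loss will not serve as a proxy, because a reversible modification could leave most of the protein at monomer size yet undetected. Ratios within a non-reducing lane would miss that pool, and reducing the lysate would merge it with protein released from complexes.

**Procedure.** Free thiols will be blocked before lysis with 100 mM N-ethylmaleimide (NEM) for five minutes. Each lysate will be spiked with ladder to mark the diagonal and run slowly in duplicate non-reducing lanes. One lane will be blotted directly. The other will be excised and reduced at 65 °C for 15 minutes, with DTT titrated from a starting point of 500 mM until recovery plateaus. The strip will be placed across a second gel, overlaid with reducing buffer, electrophoresed, and blotted.

**Calculation.** D is the monomer spot on the diagonal. C is the sum of spots at the same height originating from larger species. The complex fraction will be estimated as F = C/(C + D). Longer exposures may be used for faint spots, provided all signals are unsaturated and placed on a common scale. From the direct blot, L = 1 − (treated monomer/untreated monomer). Hidden monomer will be approximated as L − F, assuming that untreated protein is entirely detectable monomer.

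**Controls.** Reduced lysates must show unchanged total target protein. A known disulfide dimer, such as peroxiredoxin 1, must run below the diagonal. Reduced samples made with and without NEM will reveal whether blocking impairs antibody binding.

**Reporting.** Estimates will be described as semiquantitative, since large complexes may not enter gels efficiently. Support for masking is qualitative and limited to one protein, and this design will not identify a modification. If the diagonal gels fail, we will report only larger species and a reductant-reversible loss of monomer immunoreactivity, without proportions.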